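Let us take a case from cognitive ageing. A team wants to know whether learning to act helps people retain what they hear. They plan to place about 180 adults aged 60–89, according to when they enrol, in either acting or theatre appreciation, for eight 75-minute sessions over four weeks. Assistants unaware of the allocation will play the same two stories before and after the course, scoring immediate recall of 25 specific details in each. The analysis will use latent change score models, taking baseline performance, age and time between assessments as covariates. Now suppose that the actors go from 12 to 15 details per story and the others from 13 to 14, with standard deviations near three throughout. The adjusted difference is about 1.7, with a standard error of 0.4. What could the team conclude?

We notice first that the actors start a point behind, at 12 details against 13. Could they have gained more simply because they had more room to improve? For that to happen, the top of the scale would have to be holding the comparison group back. But the maximum is 25, and with a standard deviation near three, their final mean of 14 is more than three standard deviations below it. Hardly anyone would be near the limit, and we see no narrowing of the spread as scores rise. The actors also finish a point ahead, whereas a ceiling would only draw the groups together. We can set that explanation aside.

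The starting gap is also allowed for in the model, which is why the adjusted difference of 1.7 is a little smaller than the raw difference in gains of two. Both groups hear the same stories twice, so the benefit of practice is shared, and both attend the same number of sessions on a theatrical subject. Because the assistants do not know who took which course, their expectations should not favour either group.

We can therefore take the estimate as it stands. It is just over four times its standard error, giving a 95% confidence interval of roughly 0.9 to 2.5 details per story. The central value is a little over half a standard deviation, a moderate advantage for ten hours of classes.

The team could conclude that older adults who took acting improved more in immediate story recall than those who took theatre appreciation, by about 1.7 details out of 25. They should report that allocation followed enrolment order, as this is a quasi-experiment, and we would read the result as good support for the idea that a short acting course helps people recall what they have just heard.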